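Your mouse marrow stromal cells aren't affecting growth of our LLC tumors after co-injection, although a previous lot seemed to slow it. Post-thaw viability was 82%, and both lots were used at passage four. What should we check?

A difference in how the two lots recover or function is the first thing to check. Viability of 82% is workable, but neither viability nor passage number establishes potency. Marrow stromal cells can also promote LLC growth or leave it unchanged, so the earlier slowing needs confirming.

1. The cells may not have recovered from thawing. If they went straight into mice, culture them for 48 to 72 hours first and harvest at 70 to 80% confluence. Aim for over 90% viability and dose by live count.
2. The lots may differ biologically, since passage four can represent quite different numbers of doublings. Compare doubling time, morphology, and CD45, CD11b, Sca-1 and CD29 staining. Large, flat, slow cells suggest senescence and call for an earlier passage. Residual macrophages in either lot could change the result and can be depleted magnetically.
3. The tumor model may have shifted. Compare the tumor-only curves from both experiments, because faster growth can hide a modest effect. If they differ, thaw early LLC stock, test for mycoplasma, and match recipient age, sex and supplier.
4. The preparation may have changed. Match the serum lot, cell ratio and any matrix, wash twice in PBS, and inject within about 30 minutes, remixing before each syringe.
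5. The first result may have been chance. Look at the individual tumors to see whether one or two mice drove it.

Start with the old growth curves and a few days of culture, which cost little. The deciding test is LLC alone, LLC with the old lot, and LLC with the new lot, injected on one day into about ten mice each and measured blind. If only the old lot works, that points to the lot. If neither does, suspect the model or the original effect.

If these checks find nothing, titrate before simply raising the stromal dose, including one stromal cell per ten tumor cells. Suppression by fresh marrow stroma can weaken at higher doses, though this varies between labs and may not apply to cultured cells or LLC.

Please send us both lot numbers, your thawing protocol and the curves. If you have no old vials left, ask us about remaining stock or a third lot for comparison.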